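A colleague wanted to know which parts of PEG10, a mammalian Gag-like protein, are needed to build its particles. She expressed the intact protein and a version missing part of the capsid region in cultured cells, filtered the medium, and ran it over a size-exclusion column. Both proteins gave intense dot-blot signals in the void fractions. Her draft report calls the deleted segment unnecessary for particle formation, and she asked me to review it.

The void volume collects anything large, including vesicles and membrane scraps carrying aggregated protein. A mutant that builds no shells could therefore give just as intense a signal. Before calling the segment unnecessary, she should examine thin sections of the producer cells by electron microscopy, alongside intact PEG10 and empty vector, and image the void fractions if the cells show no particles. Shells like those of intact PEG10 would support her claim. Until then, her report should say that the mutant is released in large material and that its assembly is undetermined.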